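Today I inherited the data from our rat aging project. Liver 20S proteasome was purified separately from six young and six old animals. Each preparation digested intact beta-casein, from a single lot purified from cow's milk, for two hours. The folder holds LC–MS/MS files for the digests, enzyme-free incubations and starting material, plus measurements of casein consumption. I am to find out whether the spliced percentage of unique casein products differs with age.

My first question is whether a plain percentage makes a fair comparison. It can fail with synthetic peptides of different lengths. Products keeping an original end are spliced far more often than internal ones, and short substrates give proportionally more of them. Chemical synthesis can also leave deletion impurities that look like splicing once they are cut.

But every tube here received the same intact milk protein. Its length and ends are identical across groups, and it never went through a synthesizer. I have no length imbalance to correct, no faulty synthetic precursors to trace and no reason to order a second synthesis. The usual overall percentage answers the question.

I'll begin by searching all files with the same settings. The database will include casein variants, other milk proteins and rat proteasome subunits, so that ordinary peptides from those sources have a chance to match correctly.

Next I'll remove products seen in the starting material or enzyme-free incubations. I'll inspect the spliced assignments and prefer a non-spliced explanation wherever it fits equally well.

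Then I'll collapse repeated identifications into unique sequences. For each digest, I'll divide the spliced count by the total count, keeping products from the ends and the interior together.

Each rat supplies one value, so I'll average any technical replicates. I'll plot all twelve values and report the old-minus-young difference in means with a Welch confidence interval.

Before interpreting it, I'll look at casein consumption and total identifications, since a weak run or a much more advanced digest could change which products are detected.

Finally, I'll state the scope. The result describes the variety of casein sequences detected with our pipeline. It does not give the molar amount of spliced material or say what the animals' cells present to their immune systems.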